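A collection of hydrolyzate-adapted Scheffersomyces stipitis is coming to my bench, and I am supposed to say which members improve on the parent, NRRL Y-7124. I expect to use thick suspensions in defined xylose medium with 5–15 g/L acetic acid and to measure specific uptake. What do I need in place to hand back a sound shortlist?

A quick shortlist from xylose-grown inocula could wrongly write off about half of the improved strains. Under these conditions, some show their advantage only after growing on glucose. Moving everything to glucose won't rescue me, since others shine only after xylose.

That means I need two precultures for every strain, parent included. I'll score each against the parent from the same sugar and keep the two lists apart. Anything that leads either list goes forward, and I'll let fermentations in our actual hydrolyzate settle the final pick.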